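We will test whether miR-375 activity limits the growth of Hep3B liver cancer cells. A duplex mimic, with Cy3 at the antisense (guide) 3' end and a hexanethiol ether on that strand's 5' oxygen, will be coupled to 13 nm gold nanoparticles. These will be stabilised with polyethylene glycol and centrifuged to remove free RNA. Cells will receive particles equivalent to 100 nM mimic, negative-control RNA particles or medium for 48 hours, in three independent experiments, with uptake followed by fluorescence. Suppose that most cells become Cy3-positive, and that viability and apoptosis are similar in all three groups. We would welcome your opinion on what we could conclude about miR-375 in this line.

Your null result would only be informative if the mimic reached Argonaute in a usable form, so I would look first at the attachment. Tethering RNA to gold need not inactivate it. Cellular thiols can displace it from the surface, and a duplex anchored through its passenger strand can release an intact guide.

Your linker, however, is on the guide's 5' oxygen. Argonaute anchors the guide by holding its 5' phosphate in a pocket of the MID domain, and a synthetic guide with a free 5' hydroxyl works because the cell phosphorylates it. An ether at that position leaves neither a phosphate nor a hydroxyl to receive one. Breaking the gold–sulfur bond does not help, because the hexanethiol group stays on the RNA, and the ether is not readily cleaved. Blocking this oxygen is a standard way of keeping a strand out of the silencing complex. I would expect it to remove most or all miR-375 activity, and it may favour loading of the passenger instead. The 3' Cy3 is a much smaller concern.

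The fluorescence cannot reassure you on this point. Cy3-positive cells may contain RNA trapped in endosomes, cleaved dye or cytosolic guide that never loads. Your negative-control particles would also look just like an inactive mimic.

You could conclude that the labelled material reaches the cells and causes no evident toxicity over 48 hours, but not that miR-375 fails to limit Hep3B growth. Most likely you would never have raised its activity appreciably. I would move the thiol to the passenger strand, for example at its 3' end, and give the guide a 5' phosphate or free hydroxyl. Then confirm repression of a miR-375 reporter and a target such as YAP1 or MTDH, with a conventionally transfected mimic as a positive control, before interpreting growth.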